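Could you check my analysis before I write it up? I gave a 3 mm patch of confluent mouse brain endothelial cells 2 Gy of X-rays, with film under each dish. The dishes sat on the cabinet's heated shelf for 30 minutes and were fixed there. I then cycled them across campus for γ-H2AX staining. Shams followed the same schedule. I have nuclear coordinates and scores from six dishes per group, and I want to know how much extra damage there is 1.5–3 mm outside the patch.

Most people would start by subtracting the sham percentage from the irradiated percentage in that band, and here that is the right analysis.

A journey matters when living cells make it between irradiation and fixation. Neighbouring cells appear to relay the damage signal, and sloshing probably dilutes the messengers that sustain the relay, so distant damage can read low. Your cells were fixed where they were exposed. Signalling had ended before the bicycle ride, so you need no transport control or adjustment.

1. Align each image with its film and draw the border at two thirds of maximum intensity. Confirm that a dose at the film's detection limit causes no response.
2. Select the nuclei lying 1.5–3 mm beyond that border, and the equivalent region in the shams.
3. Calculate 100 × positive nuclei / total nuclei for each dish, checking some calls against foci at high magnification.
4. Subtract the matched sham percentage.

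Report the mean excess with a confidence interval, using dishes as replicates. It estimates the undisturbed bystander response at 30 minutes.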